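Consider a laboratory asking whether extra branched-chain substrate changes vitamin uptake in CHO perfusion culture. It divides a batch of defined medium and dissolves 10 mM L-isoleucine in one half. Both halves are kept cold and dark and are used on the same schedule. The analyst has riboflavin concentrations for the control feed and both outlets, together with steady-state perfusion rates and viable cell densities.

A shared inlet value becomes unsafe when the additive is a branched-chain keto acid. Keto isoleucine can deplete riboflavin in fresh medium while sparing thiamine, and each finished feed then needs its own assay. Here the supplement is the ordinary amino acid, and the feeds were handled alike, so that concern does not apply.

Use the control feed as Cin for both cultures. Calculate q = D × (Cin − Cout)/Xv with each culture's perfusion rate, outlet concentration and viable cell density, and compare the rates as usual.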